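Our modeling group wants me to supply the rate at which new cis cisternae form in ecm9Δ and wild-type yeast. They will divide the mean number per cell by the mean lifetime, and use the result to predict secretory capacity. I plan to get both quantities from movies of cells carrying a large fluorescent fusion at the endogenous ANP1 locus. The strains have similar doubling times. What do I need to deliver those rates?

Both inputs depend on seeing the marker. Faint cisternae could escape my count or disappear early from a track, and the model would treat either error as biology.

That is a real concern here. Anp1 and Mnn9 are hard to tag in ecm9Δ, at least with C-terminal 3×mCherry in BY4741, and both are reduced in purified Golgi. The evidence amounts to failed constructions and one purification approach, so I need to test my own fusion.

I will tag ANP1 and SEC7 side by side in both strains. If SEC7 also fails, I will troubleshoot the transformation. If only ANP1 in the mutant fails, I will try another tag or marker, without assuming lethality. Any replacement must colocalize with Anp1 in wild type.

Next I will compare total and punctate fluorescence between strains, since getting a strain does not show that its marker is unaffected. Glycosyltransferases can drop together, so Mnn9 would be poor confirmation. I will give the modelers different rates only if a cis marker outside that enzyme class supports the difference.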